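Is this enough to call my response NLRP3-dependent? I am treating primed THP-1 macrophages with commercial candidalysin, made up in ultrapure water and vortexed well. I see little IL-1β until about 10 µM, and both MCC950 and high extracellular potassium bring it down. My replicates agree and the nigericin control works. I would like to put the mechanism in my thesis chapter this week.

Not yet. Candidalysin in water is often mostly a suspension, even after vortexing. That could explain both your high dose requirement and your inhibitor results, because ingested particles can activate NLRP3. Start again with dry powder in neat DMSO at 1 mM. Titrate around 1 µM and lower, keeping DMSO at 1% throughout, including controls. Look for microparticles at 200×, then repeat MCC950 on both preparations. If only the particulate one is inhibited, suspect an artefact. Not every lab sees this difference, which is why you should test it yourself.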